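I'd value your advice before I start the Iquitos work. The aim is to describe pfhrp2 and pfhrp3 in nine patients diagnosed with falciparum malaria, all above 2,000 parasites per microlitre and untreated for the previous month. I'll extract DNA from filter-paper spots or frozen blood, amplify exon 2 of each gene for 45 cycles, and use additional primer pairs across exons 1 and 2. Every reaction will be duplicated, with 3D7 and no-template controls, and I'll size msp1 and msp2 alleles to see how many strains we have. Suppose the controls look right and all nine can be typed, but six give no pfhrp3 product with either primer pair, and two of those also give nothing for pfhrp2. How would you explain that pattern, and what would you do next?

If a report of deletions later proved wrong, the fault would have to lie in the patient samples, because 3D7 and no-template controls only show that the reactions work and are clean.

One candidate is the diagnosis. Vivax malaria is common around Iquitos, and a misidentified infection would give no product for either gene. However, the msp1 and msp2 typing assays are specific for P. falciparum, and all nine samples were typed. Misidentification also cannot explain the four samples that yield pfhrp2 but not pfhrp3.

A second candidate is too little usable falciparum DNA, perhaps from a poor blood spot or a mostly vivax mixed infection. The template would have to support two single-copy typing loci yet repeatedly fail in several 45-cycle reactions. Above 2,000 parasites per microlitre, that requires a very large loss of DNA or a very small falciparum fraction. It is unlikely, although worth excluding in the two double negatives if the typing used more sensitive nested PCR.

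Primer-site variation is also invisible to 3D7, but it would have to defeat both primer pairs for a gene, and all four pairs in two patients. Deletion is much simpler, particularly as both genes lie in subtelomeric regions prone to loss.

The best explanation is therefore real deletion: four infections lack pfhrp3 alone, two lack both genes, and three retain both. The next steps are to confirm the negatives on fresh extracts with a single-copy falciparum qPCR, amplify flanking genes or sequence to map the losses, and test the frozen blood for HRP2 antigen. The double negatives should be HRP2-negative but positive for parasite LDH, while those lacking only pfhrp3 should remain detectable. The msp alleles will indicate whether deletions occur in several strains. Nine patients cannot establish prevalence, so a larger survey should follow, with microscopy or LDH-based tests backing up HRP2 tests meanwhile.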